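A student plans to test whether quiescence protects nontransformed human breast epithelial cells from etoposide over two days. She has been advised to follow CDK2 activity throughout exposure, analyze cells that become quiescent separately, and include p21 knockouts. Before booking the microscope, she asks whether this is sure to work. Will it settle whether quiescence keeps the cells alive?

Tracking reliably reveals which cells change state, but it does not by itself prove protection. It is necessary because genotoxic stress promptly makes many cycling epithelial cells quiescent, leaving pretreatment labels out of date.

Film at 12-minute intervals for 16–24 hours, add drug, and continue for two days. Using the reporter's cytoplasmic/nuclear ratio, identify converters by a fall below 0.6 without mitosis, or by daughters at or below 0.5 from 3 hours after anaphase onward. Construct Kaplan–Meier curves for already quiescent, converting and persistently cycling lineages.

Persistent cyclers survive worst. However, cells dying too early to convert are counted among them, which may enlarge the converters' advantage. Likewise, p21 knockouts survive stress substantially worse than wild type and seldom die unstressed, but p21 could protect through its influence on apoptosis. Together, the results provide support for protection.

The student should book the full time course, with both genotypes in drug and vehicle, and credit conversion only if its advantage remains when lineages are classified at a fixed time and only later deaths count.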